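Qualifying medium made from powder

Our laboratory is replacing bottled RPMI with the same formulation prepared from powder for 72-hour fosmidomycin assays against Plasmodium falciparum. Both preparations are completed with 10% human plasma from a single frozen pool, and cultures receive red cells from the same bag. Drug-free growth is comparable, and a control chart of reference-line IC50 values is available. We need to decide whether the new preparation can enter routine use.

A medium change needs special handling for fosmidomycin when it alters the lipid source. Inhibited parasites salvage prenols, and 10% plasma carries enough protective lipid, probably geranylgeraniol, that delipidation cuts the IC50 to about a third without harming untreated growth. Even delipidated plasma and lipid-rich albumin permit some salvage.

Here the plasma pool and red cells are shared, so the prenol supply does not differ. Use the standard qualification.

1. Check the pH and osmolality of the new preparation. Errors in water volume or bicarbonate are common when medium is made from powder.
2. Write down the acceptance limits from the control chart before starting. This keeps the result from influencing the standard it must meet.
3. Divide one synchronized ring-stage culture between the two media at equal parasitemia and hematocrit. Stage and inoculum can both affect apparent potency.
4. Prepare the usual twofold series from one drug stock, centered on the charted IC50 for both media. No shift is expected, so the existing range should capture both plateaus.
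5. Include untreated and uninfected wells for each medium. These give each curve its own maximum and background.
6. Incubate the plates together for 72 hours and read them with the same settings. This prevents day and instrument effects from resembling a medium effect.
7. Fit both curves and calculate IC50(powder)/IC50(bottled). Perform three independent runs and take the geometric mean, because IC50 errors tend to be proportional.
8. Accept the preparation if the ratio and growth controls meet the limits, and continue the existing chart. If they fail, check the weighing, water and storage, then remake the batch.

Record the plasma pool and red cell bag with the result, so that later users can see which conditions were qualified.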